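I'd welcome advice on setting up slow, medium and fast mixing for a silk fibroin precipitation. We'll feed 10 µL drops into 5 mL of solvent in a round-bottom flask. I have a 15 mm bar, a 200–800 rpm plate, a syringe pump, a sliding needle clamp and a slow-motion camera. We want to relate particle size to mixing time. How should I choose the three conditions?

Your equipment lets you vary how the feed meets the liquid, as well as how fast that liquid turns. These interact, probably because falling carries a drop into the circulation, which must then be vigorous enough to disperse it. If you chose by rpm and let the clamp wander, your "medium" could mix as quickly as your "fast", hiding a real effect on size.

With 70% ethanol at 400–800 rpm, expect a 3.5 cm fall to accelerate mixing five- to eightfold, and doubled speed three- to fivefold. At 200 rpm, expect no help from height.

Map your own solvent at 0, 1.75 and 3.5 cm above the surface, each at 200, 400 and 800 rpm, filming at least four indicator drops per setting. Choose three combinations separated by more than their scatter. Keep needle bore and flow constant, since shear can assemble silk, and record yield and polydispersity alongside size.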